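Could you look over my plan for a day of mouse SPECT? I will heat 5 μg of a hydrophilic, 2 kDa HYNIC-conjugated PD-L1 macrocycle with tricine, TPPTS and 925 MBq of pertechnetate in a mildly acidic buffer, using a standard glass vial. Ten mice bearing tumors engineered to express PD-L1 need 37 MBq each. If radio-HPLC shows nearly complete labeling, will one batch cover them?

You could end up with less than 185 MBq of the 370 MBq you need, even before decay. At this peptide mass, ordinary glass can hold over 80% of even a hydrophilic tracer, likely on a small supply of surface binding sites. HPLC sees only the liquid you sample.

Before scan day, label 5 and 15 μg in both ordinary and silanized vials, in duplicate, at your planned volume and temperature. Withdraw each reaction and count both the liquid and the emptied vial. Divide the decay-corrected withdrawn activity by the starting activity to get recovery.

If your recipe recovers poorly, try the silanized vial with 15 μg first, as it may release enough. That is 7.5 nmol, giving 925/7.5, or about 123 GBq/μmol. Tumor uptake in your model peaks around 100–300 GBq/μmol and roughly halves when HPLC removes the unlabeled peptide, so leave it in.

Use the lowest mass that recovers well within that range, and book only as many mice as the withdrawn activity will cover at injection time.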